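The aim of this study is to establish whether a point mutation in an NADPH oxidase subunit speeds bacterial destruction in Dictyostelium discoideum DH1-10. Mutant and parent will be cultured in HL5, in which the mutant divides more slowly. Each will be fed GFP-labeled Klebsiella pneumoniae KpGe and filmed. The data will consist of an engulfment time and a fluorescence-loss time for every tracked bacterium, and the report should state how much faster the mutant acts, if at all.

**Rationale.** In DH1-10 grown in HL5 to 2–5 × 10⁶ cells/mL, ingested KpGe lose fluorescence with a half-life of about 15 minutes, against the few minutes expected of sparse cultures. Dense growth is the probable explanation, though stocks or assay conditions could contribute. Harvesting both lines after equal growth times could therefore make the sparser mutant look faster, while a very fast parent could mask a real gain.

**Choice of density.** We will first image the parent grown to about 7 × 10⁵ and 3 × 10⁶/mL on one day, with equal amoeba numbers and one bacterial suspension. We will time about 30 bacteria per culture, count uptake per amoeba, and repeat once. Sparse cultures will be kept if they are already slow. Dense cultures will be adopted if they alone are slow and uptake holds. If both are fast, or dense cells feed poorly, we will try sparse cells with shorter frame intervals and more events.

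**Acquisition.** Seeding will be adjusted so that both lines reach the chosen density together, and harvest counts will be recorded. Amoebae and bacteria will be washed in pH 6 phosphate buffer with 100 mM sorbitol. Bacteria will settle in a glass-bottom well for 5 minutes before we add one amoeba per three bacteria. Unless faster sampling is needed, we will image five planes 3 µm apart every 30 seconds for two hours. Each of eight independent experiments will include both lines, with about 30 bacteria per line and confirmation of similar uptake.

**Analysis.** Kaplan–Meier curves will describe fluorescence survival from engulfment, censoring bacteria still fluorescent when tracking ends. For each experiment, we will calculate the area under each curve (AUC) over 0–75 minutes, then 100 × parent AUC / mutant AUC. Experiments are the replicates. We will report faster destruction, at the density tested, if the confidence interval lies above 100.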